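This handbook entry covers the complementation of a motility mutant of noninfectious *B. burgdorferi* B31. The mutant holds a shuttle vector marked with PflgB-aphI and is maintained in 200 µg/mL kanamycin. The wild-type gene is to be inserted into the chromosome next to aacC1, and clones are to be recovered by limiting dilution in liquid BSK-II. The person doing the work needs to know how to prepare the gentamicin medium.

1. Check the recipient before making medium. B31 with this plasmid-borne cassette can grow in liquid at the customary 40 µg/mL gentamicin and take about 80 to inhibit. The cassette is the likeliest reason, though a spontaneous mutation is possible.
2. Prepare twofold dilutions spanning 10 to 320 µg/mL. Include the recipient, its unmarked ancestor as a baseline, and an aacC1 strain to show which doses spare transformants.
3. Copy the density, medium and duration of the real selection, since the dose must hold under those conditions.
4. Incubate duplicate wells at 34°C in 5% CO2 for at least four days. Examine five or more dark-field views per well, scoring any motile cell as growth. Look for yellowing several days later to catch slow growth.
5. Plan a no-DNA control and PCR of candidates, because growth alone cannot verify the marker.
6. Leave kanamycin at 200 µg/mL. Retain 40 µg/mL gentamicin if it inhibits the recipient. Otherwise, start with a dose that does, using no less than 80.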